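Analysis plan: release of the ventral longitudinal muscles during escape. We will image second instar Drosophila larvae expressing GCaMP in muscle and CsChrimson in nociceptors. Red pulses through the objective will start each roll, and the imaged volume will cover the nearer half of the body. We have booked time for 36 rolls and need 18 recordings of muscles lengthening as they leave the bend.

We should trigger rolling through the downstream Goro command neurons, which can give both contracting and relaxing views. Larvae roll toward nociceptive input, so our proposed pulses would show the facing muscles contracting into the C-bend roughly 80% of the time. If we keep the nociceptor line, we must allow six rolls per relaxing view, or about 108 in total. That estimate rests on limited evidence and does not apply to Goro, so we will tally the visible phase in our first session before fixing the schedule.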